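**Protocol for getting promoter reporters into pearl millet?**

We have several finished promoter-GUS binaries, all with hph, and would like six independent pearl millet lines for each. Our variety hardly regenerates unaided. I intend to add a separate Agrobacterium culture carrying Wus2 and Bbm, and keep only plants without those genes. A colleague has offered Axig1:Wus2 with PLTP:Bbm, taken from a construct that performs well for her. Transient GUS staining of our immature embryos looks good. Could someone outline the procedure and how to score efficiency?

**Best answer**

Ask for a different plasmid, with the strong PLTP promoter on both Wus2 and Bbm. Axig1 is weak. It works when the cell expressing Wus2 regenerates, but your plants must come from neighbouring cells that received only the reporter. Too little WUS protein reaching them can mean no lines at all, and PLTP on Bbm alone seems insufficient. GUS staining at this stage confirms only delivery.

These are sorghum conditions, so treat them as a starting point:

1. Put each plasmid into thymidine-auxotrophic LBA4404 with an accessory virulence plasmid.
2. Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts reporter to one part morphogene.
3. Infect 1.5–2 mm embryos for five minutes, including each culture alone as a control.
4. Co-cultivate in darkness at 24°C for seven days, then rest for seven days.
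5. Mature on 20 mg/L hygromycin until shoots form, having checked that this dose suits your millet. Root without selection.
6. Test by PCR for GUS, hph and the morphogenes. Discard escapes, which may be up to a fifth of regenerants, and morphogene carriers, which may be a third to a half of the positives.
7. Compare plants from the same embryo by adaptor-ligation PCR of T-DNA junctions, using wild-type DNA to identify background bands. Counting plants can inflate your event total more than twofold.

Score efficiency as independent, morphogene-free events divided by embryos infected. At roughly 10%, six lines need 60 embryos, or 120 with a twofold margin. Millet may give less, so recalculate after your first batch.

The promoter explanation has not been proved, and you can check it by running both plasmids under identical selection. If delivery stays good but reporter-positive shoots never appear, investigate Wus2 expression before adding embryos.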